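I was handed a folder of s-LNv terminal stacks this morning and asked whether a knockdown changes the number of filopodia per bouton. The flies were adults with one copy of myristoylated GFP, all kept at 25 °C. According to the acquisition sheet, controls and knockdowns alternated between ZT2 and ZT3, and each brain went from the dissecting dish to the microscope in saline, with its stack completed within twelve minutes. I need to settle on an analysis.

The obvious move is to code the filenames and count what is there. Is there any reason not to? I would hesitate if these brains had been fixed, because s-LNv boutons lose their many thin filopodia in fixative while the arbor goes on looking healthy. I would then have to request fresh material. But these went straight under the objective in saline, so that loss cannot have occurred, and I can use the stacks as they are.

Membrane reporters and temperature may affect remodelling, but both are matched here, as is time of day.

I will have the genotypes hidden from me, write down one rule for what qualifies as a filopodium, and mark branches, boutons and filopodia separately. For every brain I will divide total filopodia by total boutons and also record the count per terminal. After the routine plots against imaging delay and GFP brightness, I will compare the groups with brains as replicates. My report will give the difference and its confidence interval, and say that it applies to explanted brains.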